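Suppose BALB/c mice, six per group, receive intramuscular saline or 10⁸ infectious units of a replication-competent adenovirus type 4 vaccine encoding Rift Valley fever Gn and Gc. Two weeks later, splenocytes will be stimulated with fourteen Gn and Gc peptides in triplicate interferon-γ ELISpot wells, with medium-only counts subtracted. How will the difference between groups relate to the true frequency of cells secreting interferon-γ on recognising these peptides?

Your comparison has two corrections built in. Subtracting medium-only wells removes each mouse's spontaneous secretion, and the saline group accounts for any response the peptides provoke without vaccination.

Saline does not control for the adenovirus itself, so vector-induced activation is worth considering. By two weeks, though, the early innate response should have largely subsided, particularly as human adenovirus type 4 replicates poorly in mice. Any lingering secretion also appears in the medium wells and is subtracted. To inflate the difference, vector-specific T cells would have to cross-react with your Gn or Gc peptides, which is unlikely for fourteen unrelated sequences, or bystander cells would have to be recruited in numbers rivalling the true responders, which is unlikely in a short peptide stimulation.

In the other direction, ELISpot can miss weak secretors or merge spots in crowded wells. At a cell input that gives good contact and distinct spots, this should cause only modest undercounting. Responses to other epitopes will go unseen, but they fall outside the quantity you are asking about.

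The difference between groups should therefore be a reasonable, perhaps slightly low, estimate of the vaccine-induced frequency of cells secreting interferon-γ on recognising these peptides. With saline counts expected near zero, it will also approximate their total frequency in vaccinated mice. You can report it as peptide-specific spot-forming cells per million splenocytes.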